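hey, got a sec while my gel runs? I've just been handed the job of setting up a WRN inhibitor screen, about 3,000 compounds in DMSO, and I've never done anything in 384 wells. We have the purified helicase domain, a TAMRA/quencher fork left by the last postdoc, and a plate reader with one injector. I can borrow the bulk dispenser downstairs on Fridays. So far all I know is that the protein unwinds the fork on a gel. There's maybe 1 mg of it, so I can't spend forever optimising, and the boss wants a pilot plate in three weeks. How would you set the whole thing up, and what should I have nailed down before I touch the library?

I'd run a 20 µL endpoint assay in black, nonbinding plates. Start with 50 nM fork and 500 nM capture strand in 25 mM Tris pH 8, 50 mM NaCl, 2 mM MgCl2, 1 mM DTT and 0.01% Tween-20. Even at 20 nM WRN, you'll use under 0.2 mg.

In week one, titrate enzyme and ATP using the injector, aiming for linear unwinding over 30 minutes with ATP near Km. If unwinding levels off low, see whether giving WRN five minutes with MgATP and starting with fork helps. In week two, check tolerance to 1% DMSO, enzyme stability and Z′ above 0.5 on the dispenser. Sort out compound transfer and order more fork now.

Then pilot at 10 µM, preincubating 30 minutes, with DMSO and no-enzyme columns. Read before starting the reaction to flag optical interference, and stop with EDTA. Confirm hits by dose response, gel and a BLM counterscreen.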